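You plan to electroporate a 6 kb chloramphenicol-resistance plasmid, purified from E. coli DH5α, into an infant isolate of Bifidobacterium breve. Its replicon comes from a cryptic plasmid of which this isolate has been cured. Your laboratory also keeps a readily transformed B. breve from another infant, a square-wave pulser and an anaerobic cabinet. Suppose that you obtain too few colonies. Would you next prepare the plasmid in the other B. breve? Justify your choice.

Model answer. The obvious worry is that the plasmid cannot replicate, but its replicon is native to this very isolate.

The weak point is that DNA marked by one cell would be inspected by another, with kinship as the only assurance that they agree. Bacteria protect their DNA by methylating particular sequences, and these differ even within a species. A relative's marks can therefore miss the sites that need covering. They can also do harm, probably by attracting enzymes that cut methylated DNA.

Here the easy strain would do the marking and the difficult isolate the inspecting. That the first accepts plasmids readily tells us nothing about what the second will tolerate. Yields could fall further, and we might abandon the isolate, believing that even protected DNA could not get in.

I would not take that route, because another strain's methylation cannot be counted as partial protection and can be worse than none. DH5α adds marks of its own, so I would verify the construct there, retransform it into dam⁻ dcm⁻ E. coli and purify it from that host. I would use 0.5–1.5 µg per 100 µL of cells, with a no-DNA control. The other B. breve would become a donor only if methylome data showed a match, or if its plasmid beat an equal amount of unmethylated plasmid in triplicate transformations of the difficult isolate.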